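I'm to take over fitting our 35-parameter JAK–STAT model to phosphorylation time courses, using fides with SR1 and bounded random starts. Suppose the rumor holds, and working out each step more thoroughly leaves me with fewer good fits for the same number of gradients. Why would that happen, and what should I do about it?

On such models in fides with SR1, exact subproblem solutions usually do deliver fewer successes per gradient evaluation than steps in the gradient–Newton plane. The cause is unsettled. Exact steps might follow misleading SR1 curvature, or the solvers might differ in handling bounds and near-singular matrices.

Other labs' results are mixed, so I'll give both solvers 100 identical starts, count finishes within two negative log-likelihood units of the overall best, and divide by gradient evaluations. I'm using the two-dimensional solver unless the exact one plainly beats it.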